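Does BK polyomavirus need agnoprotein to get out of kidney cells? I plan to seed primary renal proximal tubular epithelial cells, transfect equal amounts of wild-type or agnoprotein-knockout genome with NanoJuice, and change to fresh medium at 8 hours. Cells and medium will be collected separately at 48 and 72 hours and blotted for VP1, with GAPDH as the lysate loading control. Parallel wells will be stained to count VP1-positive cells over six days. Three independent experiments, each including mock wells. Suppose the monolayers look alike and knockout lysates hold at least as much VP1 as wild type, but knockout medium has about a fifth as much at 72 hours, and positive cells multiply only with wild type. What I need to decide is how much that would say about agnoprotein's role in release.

Let's put VP1 in two boxes, cells and medium. The knockout fills the first at least as well as wild type but puts only a fifth as much in the second, and it fails to spread.

Could transfection create that pattern? It can stress cells and make them leak, but both genomes get the same reagent, DNA amount and medium change. We would need roughly fivefold more leakage specifically with wild type, despite similar monolayers. Poor knockout delivery doesn't fit either, because its lysates would then contain less VP1. Leakage also wouldn't readily explain why only wild type spreads, so we can set transfection aside.

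Could wild type simply have more producing cells by 72 hours through reinfection? BK takes roughly two to three days per cycle, so a second round should contribute little released VP1 that early. Any large contribution would also raise wild-type lysate VP1, which we don't see.

Finally, VP1 is a proxy for particles, so the knockout might make protein but assemble it badly. That is a limit on locating the block, although VP1 assembles readily without agnoprotein and continued accumulation in cells is just what retention predicts. We can check by titrating freeze-thawed cells on fresh cultures, expecting infectious virus to be trapped inside.

We would therefore have good evidence that agnoprotein is needed for efficient release and spread in these kidney cells. We shouldn't claim an absolute requirement, since some VP1 still gets out, and these measurements wouldn't identify the exit route or show that agnoprotein acts on it directly.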